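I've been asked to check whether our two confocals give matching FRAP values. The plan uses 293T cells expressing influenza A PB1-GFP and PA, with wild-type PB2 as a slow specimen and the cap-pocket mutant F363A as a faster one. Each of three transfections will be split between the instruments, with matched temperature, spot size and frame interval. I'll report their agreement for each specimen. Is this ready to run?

A binding mutant beside wild type makes me pause, because one substitution can break several contacts, and the whole effect then gets assigned to the advertised one. F363A does form normal trimers while losing most of its RNA polymerase II association. That probably contributes to its roughly fourfold faster diffusion, which could be misread as evidence about caps.

But that error requires me to attribute the speed to something. I'm only asking whether two instruments return the same number for the same material, and whatever F363A has lost, it has lost under both. Partner blots and cap-binding assays couldn't change my answer. I'll keep F363A, record about thirty cells per specimen on each microscope, and compare the diffusion coefficients as planned.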